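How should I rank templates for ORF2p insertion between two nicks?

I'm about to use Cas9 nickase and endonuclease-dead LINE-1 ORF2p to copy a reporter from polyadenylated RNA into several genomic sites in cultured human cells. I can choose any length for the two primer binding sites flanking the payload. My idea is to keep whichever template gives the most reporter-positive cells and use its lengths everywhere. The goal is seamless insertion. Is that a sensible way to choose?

Start with both primer binding sites at 30 nt, and choose by junction sequence as well as yield. Designs with similar insertion rates can differ greatly in accuracy, so the reporter cannot rank them for your goal.

At AAVS1 in HEK293T cells, prime-editing lengths of 13 nt for the first strand (PBS1) and 17 nt for the second (PBS2) leave indels in about half of PBS1 junction reads. That holds after sorting for expression, and the PBS2 junction is nearly clean all the while. With both at 30 nt, about four PBS1 reads in five are clean at a similar insertion rate. At 50 nt, the rate drops.

Do not assume that one target speaks for the others. With 30 nt sites, HEK3 and IDS junctions are nearly all clean, whereas PRNP retains PBS1 errors, mostly unexplained deletions in a genomic T tract. These expectations apply to a 1.1 kb cassette in sorted HEK293T cells stably expressing Cas9 H840A. How much length matters beyond AAVS1 or in other cells is not established.

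At every target, do the following.

1. Edit independent pools and note the insertion rate before sorting.
2. Amplify and sequence the two junctions separately. Leave enough room in gel cuts and analysis windows for products that have gained or lost sequence.
3. Score the indel-free share of reads for each junction and pool.
4. Align the most frequent faulty alleles to the full RNA template, and count insertions apart from deletions. Including the whole template lets you recognize the segment between PBS1 and the poly(A) tail, a common unwanted addition.
5. Check the payload with long reads across the insertion, since good junctions say nothing certain about the middle.

Where errors persist, changing guides is the first thing to try, though it is unproven. Recheck both ends after any change. Accept a template target by target, when both junctions are accurate enough and you get enough edited cells.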